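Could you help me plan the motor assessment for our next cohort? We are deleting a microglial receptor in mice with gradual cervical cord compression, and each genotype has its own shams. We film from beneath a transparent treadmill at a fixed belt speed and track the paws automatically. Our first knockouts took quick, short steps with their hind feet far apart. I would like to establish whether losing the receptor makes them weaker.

Fixing belt speed does not stop a mouse from guarding painful paws. Your knockouts could be stronger but more sensitive, so let swimming and rotarod decide the motor ranking.

1. At baseline and fortnightly, pair filming with sensory testing. Acclimatize mice for an hour, count withdrawals to ten 0.4 g von Frey touches per paw, and average three tail flick latencies. Omit mice exceeding two baseline withdrawals from pain analyses.
2. At the endpoint, measure swim speed at 25–30°C, using continuous stretches clear of the walls. Water removes most paw loading.
3. Introduce the rotarod only then, because practice might serve as therapy. Train at low speed for 30 minutes daily for five days. Average three trials from 3.5 to 35 rpm, capped at 500 seconds.
4. Compare each genotype with its shams. If all shams reach the cap, use their swim speeds to look for inherent differences.

Poorer performance on both tasks supports weakness. Better performance with hypersensitivity suggests that the treadmill is showing guarding, so report gait separately.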